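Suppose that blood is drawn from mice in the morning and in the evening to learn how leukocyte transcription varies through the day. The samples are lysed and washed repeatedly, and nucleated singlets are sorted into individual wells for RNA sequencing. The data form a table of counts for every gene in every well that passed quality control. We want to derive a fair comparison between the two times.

Let a leukocyte contribute L transcripts. Accompanying red cells, invisible to DNA staining, add G globin transcripts. Normalisation then multiplies every leukocyte gene's share by L/(L + G), confounding a direct comparison whenever G differs between times.

Because red cells arrive whole, G can form tiers, although this explanation remains unconfirmed. Positive wells may approach half the data, too many to discard.

Therefore compute S = mean log(counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Check its histogram, split at any gaps, and model expression as time plus tier, allowing for mouse.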